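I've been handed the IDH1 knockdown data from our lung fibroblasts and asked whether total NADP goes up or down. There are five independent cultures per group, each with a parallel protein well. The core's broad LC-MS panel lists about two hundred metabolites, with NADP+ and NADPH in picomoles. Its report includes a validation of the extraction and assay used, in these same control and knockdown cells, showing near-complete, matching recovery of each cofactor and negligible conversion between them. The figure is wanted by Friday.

The main thing is to calculate each culture's total from the numbers I already have: (picomoles NADP+ + picomoles NADPH) / milligrams of protein. Comparing those totals will answer the question.

I would hesitate if these were peak areas from a generic extraction that nobody had tested for these cofactors. They can decay and interconvert during handling, and a knockdown can change the extract enough to make the errors unequal between groups. Even the direction can then be wrong, and I would need fresh cultures and a dedicated assay. Here, though, the core validated this very procedure for both forms in both groups of cells. Recovery matches and conversion is negligible, so growing everything again would only repeat work already done.

I'll go ahead in the ordinary way.

First, I'll match each extract to its protein well and confirm that the amounts refer to the whole well, with dilutions accounted for. Any repeat injections get averaged, since the culture is my replicate.

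Second, I'll compute the ten totals. Both forms are in molar units, so I can add them directly.

Third, I'll take natural logs and estimate the knockdown mean minus the control mean, with a Welch 95% confidence interval. Exponentiating the difference and its limits gives me the fold change and its interval.

Fourth, I'll plot every culture's total, with NADP+ and NADPH in neighboring panels so that readers can see which form contributes to any shift.

Finally, I'll write the conclusion. An interval wholly above one supports a rise, and an interval wholly below one supports a fall. If it spans one, I'll say that the direction is unresolved and give the range. The methods paragraph will describe the core's procedure and cite its validation. All of this can be done at my desk before Friday.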